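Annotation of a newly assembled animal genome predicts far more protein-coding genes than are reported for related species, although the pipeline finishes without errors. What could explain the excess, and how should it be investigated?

The likeliest explanation is that transposable elements have been annotated as genes, followed by fragmented models and uncollapsed haplotypes. First make sure the comparison is fair: count loci rather than transcripts, and compare with well-curated annotations. Then run BUSCO on both the genome and the longest protein per gene, and run OrthoFinder with a few relatives to see where the excess falls.

1. Inadequate repeat masking produces large families with transposase, reverse transcriptase or integrase domains, often while BUSCO looks normal. Check InterProScan results and overlap between coding sequence and repeats. Build a species-specific library with RepeatModeler, remove genuine host genes from it, soft-mask with RepeatMasker and predict again.

2. Split genes produce short proteins, many fragmented BUSCOs and several models matching successive parts of one reference protein. Breaks at contig ends implicate contiguity, while frameshifts suggest the assembly needs polishing. Otherwise, add RNA-seq and protein evidence, for example through BRAKER3.

3. Retained haplotypes give an oversized assembly, BUSCO duplication above a few percent and near-identical gene pairs at half the usual read depth. Run purge_dups, confirm that completeness holds, and reannotate. If another assembly was used for scaffolding, run BUSCO on each input too, because a guide containing both haplotypes, such as a Supernova megabubbles export, can add allelic copies to clean contigs. In that case, rescaffold with one pseudo-haplotype from one individual, checked and purged if needed.

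4. Permissive prediction yields many short, single-exon models without homology or expression. Retrain on reliable genes and filter by evidence, remembering that absence from one RNA-seq sample proves little.

5. Contamination appears as scaffolds with unusual GC content, coverage and taxonomic hits. Screen with FCS-GX or BlobToolKit and remove confirmed foreign sequence.

If BUSCO duplication is high in either the genome or the proteins, start with haplotypes. If it is low and the extra genes lack orthologues, start with repeats and unsupported models. Inspecting a few dozen of the extra genes in a browser, alongside repeat, depth and RNA-seq tracks, often settles the matter. Fix assembly problems before repeating the annotation.

Real expansion or genome duplication becomes credible when the extra copies have normal depth, intact reading frames, sequence divergence and supporting tandem or syntenic arrangements.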